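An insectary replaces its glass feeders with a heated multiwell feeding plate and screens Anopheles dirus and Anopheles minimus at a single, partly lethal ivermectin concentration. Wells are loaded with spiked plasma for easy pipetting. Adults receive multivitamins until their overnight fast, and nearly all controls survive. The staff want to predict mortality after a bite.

**1. Do the surviving controls validate that prediction?**

No. The meal's effect appears only with drug present. Relative to whole blood, plasma spares more An. dirus and kills more An. minimus.

**2. Could one species calibrate the plate for both?**

No, because their errors have opposite signs. Repeat each screen with fresh whole blood.

**3. What should the adults drink beforehand?**

Provide 5% multivitamin syrup in 5% sucrose for their first 48 hours, followed by 10% sucrose. Longer supplementation can mask An. dirus susceptibility. The short course may aid survival, which a sugar-only cage can test.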